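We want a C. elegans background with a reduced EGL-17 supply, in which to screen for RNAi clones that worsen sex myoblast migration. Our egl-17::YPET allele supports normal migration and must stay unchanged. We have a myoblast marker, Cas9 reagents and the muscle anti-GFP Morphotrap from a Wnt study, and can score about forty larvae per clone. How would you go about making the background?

You might fear that the tag already compromises the ligand, but normal migration in your strain puts that aside.

The step to be careful with is choosing a capture reagent because it suits the tag and has served for another protein. Neither fact ensures that it will catch yours. A failed trap is especially easy to overlook where a mild phenotype is the aim, since normal animals can be taken for subtly weakened ones.

The Morphotrap on your shelf would put you in that position. Although it works for Wnt, it captures no visible EGL-17::YPET and leaves myoblasts correctly placed, for reasons still unknown. You could run the whole screen in an effectively unsensitised strain, and miss genes that matter only when ligand is scarce.

Make the sink from the ligand's own receptor. Insert one copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour, keeping to the 5A isoform, and cross it into your marked strain. Before screening, confirm that YPET signal gathers on muscles near the source only when the sink is present, as capture has been shown with a different tag. Also confirm that correctly positioned myoblasts contain less ligand than those of controls at the same stage. Using only those cells keeps distance from the source out of the comparison.

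Expect about half the myoblasts to be misplaced before any knockdown, because depletion is partial. That leaves room to see enhancement, but measure the baseline on control RNAi in every batch, and judge each clone against it.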